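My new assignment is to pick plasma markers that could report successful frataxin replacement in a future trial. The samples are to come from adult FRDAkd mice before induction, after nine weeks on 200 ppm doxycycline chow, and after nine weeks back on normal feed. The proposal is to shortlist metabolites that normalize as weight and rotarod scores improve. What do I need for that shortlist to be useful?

I need markers that follow frataxin, and getting better is an unreliable stand-in for that. After withdrawal, these mice can look much healthier while brain frataxin sits at about a quarter of normal and heart and muscle have regained next to nothing. A metabolite that normalizes might be following drug clearance, renewed feeding or the substantial frataxin return in liver. Subtracting changes in drug-fed wild types won't remove a drug effect peculiar to deficient mice.

Since labs don't all get the same result, I'll check ours by pairing plasma with cerebellum, cortex, heart, muscle and liver blots at the first sign of improvement, including wild-type and continued-knockdown animals.

Above all, I need samples in which frataxin rises while doxycycline stays put. I'll request on-drug groups given vehicle, empty vector or shRNA-resistant AAV8-frataxin at week 10, starting at 0.5–1 × 10^14 vg/kg, with tissue expression measured.

I'll shortlist metabolites that move toward normal with measured frataxin in those groups, and hold back any that change only after withdrawal.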